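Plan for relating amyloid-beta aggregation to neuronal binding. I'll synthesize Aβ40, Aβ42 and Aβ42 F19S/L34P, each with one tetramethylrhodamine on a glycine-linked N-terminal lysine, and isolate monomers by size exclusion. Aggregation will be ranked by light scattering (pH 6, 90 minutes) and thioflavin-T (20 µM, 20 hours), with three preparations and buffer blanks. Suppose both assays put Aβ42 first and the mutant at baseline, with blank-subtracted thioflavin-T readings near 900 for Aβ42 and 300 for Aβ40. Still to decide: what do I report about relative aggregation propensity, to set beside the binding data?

If this ranking proved wrong despite clean blanks, I would look first at the rhodamine, which buffer blanks cannot assess. Packed into an aggregate, it can accept energy from thioflavin-T and quench the signal, possibly by different amounts in different fibrils. To reverse your order, though, it would have to suppress Aβ42's competitor over three times more strongly, and scattering would have to mislead in the same direction. With identical labeling and two physically different readouts agreeing, that is unlikely. The tag could also alter aggregation itself, but your order matches the known behavior of these sequences, and the labeled peptides are the relevant ones if you use them for binding.

The other route to error is treating 900 versus 300 as a threefold difference in propensity. Fluorescence per unit of aggregate depends on fibril structure and quenching, and a single 20-hour reading mixes rate with final yield. Those effects could easily change the ratio while preserving the order.

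Report the ranking Aβ42 > Aβ40 > F19S/L34P for the labeled peptides under your conditions, with the mutant showing no detectable aggregation in either assay. Give 900 and 300 as fluorescence readings, and compare binding with the rank order.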